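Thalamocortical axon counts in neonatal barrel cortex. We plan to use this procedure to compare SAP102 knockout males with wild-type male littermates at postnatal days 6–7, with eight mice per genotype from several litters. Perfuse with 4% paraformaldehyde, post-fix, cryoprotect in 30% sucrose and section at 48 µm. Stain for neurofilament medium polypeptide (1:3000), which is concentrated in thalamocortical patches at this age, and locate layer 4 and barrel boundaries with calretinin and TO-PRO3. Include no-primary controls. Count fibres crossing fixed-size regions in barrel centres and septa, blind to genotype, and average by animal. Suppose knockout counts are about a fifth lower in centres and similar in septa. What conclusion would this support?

Provided the difference holds across animals, this would support a roughly 20% lower density of thalamocortical fibres in barrel centres of SAP102 knockouts at days 6–7. Neurofilament medium also occurs in other axons, but at this age the staining is concentrated in thalamocortical patches, so thalamic fibres should dominate centre counts. A non-thalamic minority would have to fall drastically to explain the deficit, and do so while sparing the septa, which is unlikely. The similar septal counts also argue against generally weaker staining, and blinded counts in littermates make the comparison fair. Because the method counts crossings, the reduction could represent either fewer incoming axons or fewer branches per axon.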